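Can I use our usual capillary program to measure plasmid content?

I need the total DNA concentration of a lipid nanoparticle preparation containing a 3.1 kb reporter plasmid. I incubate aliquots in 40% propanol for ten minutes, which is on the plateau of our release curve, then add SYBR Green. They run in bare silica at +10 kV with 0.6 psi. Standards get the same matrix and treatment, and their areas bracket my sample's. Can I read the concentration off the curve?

Yes. Integrate the DNA signal the same way in samples and standards, read the concentration from your calibration, and multiply by any dilution factor that the standards have not already accounted for.

Those settings do cause trouble when someone wants to measure free plasmid alongside intact particles. The particles take up stain and arrive with the free DNA, so the two contributions cannot be told apart. For that measurement you would use a neutral coating to suppress electroosmotic flow and run at about −10 kV with 0.6 psi forward pressure.

Your aliquots, however, have been treated with enough propanol for release to plateau. You have disrupted the particles before injection and want to count all the DNA, so there are no free and enclosed populations to separate. You have no reason to change polarity.

Keep matching the standards to the sample, since solvent and lipid can affect fluorescence, and include your usual replicates and recovery check. Label the result as total DNA, because it does not say how much was originally encapsulated.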